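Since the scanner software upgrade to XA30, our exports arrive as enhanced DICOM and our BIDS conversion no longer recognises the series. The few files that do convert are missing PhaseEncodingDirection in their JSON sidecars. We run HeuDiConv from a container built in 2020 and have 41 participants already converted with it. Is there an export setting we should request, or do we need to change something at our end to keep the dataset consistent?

The main fix is at your end. HeuDiConv relies on dcm2niix, and a 2020 version predates XA30, which probably explains the missing PhaseEncodingDirection. Use a current HeuDiConv container and pin its version.

Your heuristic probably needs editing too, because enhanced export changes file counts and can change dimensions, image types and series names. Run one new session with -f convertall -c none into a fresh output directory, since cached .heudiconv files can override your changes. Compare its dicominfo.tsv with an old one, then adjust the rules to produce the same BIDS names.

Ask the site to keep enhanced export and avoid the interoperability option and on-scanner anonymisation, both of which can lose metadata. To locate any remaining fault, run current dcm2niix directly on one series. If the field is still absent, request a fresh export straight from the console, bypassing PACS. As a last resort, add it from the protocol, checking polarity against the distortion in an older scan.

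Keep your 41 conversions, but reconvert one with the new container to check that voxel data, orientation and key metadata agree. Also compare TR, TE, SliceTiming and TotalReadoutTime across the upgrade. Record software version for each session and include it as a covariate, checking that it isn't confounded with group.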